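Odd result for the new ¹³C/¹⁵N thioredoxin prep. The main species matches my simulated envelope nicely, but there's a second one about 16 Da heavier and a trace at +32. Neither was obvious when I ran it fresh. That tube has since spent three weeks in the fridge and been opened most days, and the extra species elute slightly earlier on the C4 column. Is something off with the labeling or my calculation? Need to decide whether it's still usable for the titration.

This looks like methionine oxidation during storage, and your labeling and calculation are almost certainly fine. Each oxygen adds 16 Da regardless of labeling, and methionine sulfoxide typically elutes earlier on C4. The +32 trace is probably a second oxidized methionine, if your construct has one, or oxidation at cysteine or tryptophan.

Estimate the oxidized fraction from deconvoluted intensities summed across all the elution peaks. As a rule of thumb, I would use it for a routine titration below about 5–10%. Above that, or for a careful affinity measurement, thaw a frozen aliquot or make fresh protein, since oxidation near the active site could alter binding. If this is an NMR titration, compare a quick HSQC with the fresh spectrum and look for doubled peaks around the binding surface.

DTT and TCEP will reduce the active-site disulfide but won't reverse methionine oxidation under normal conditions. If this tube is all you have, you can try repurifying on C4 and refolding, or treating with both MsrA and MsrB plus DTT, as each enzyme repairs only one sulfoxide form. Recheck the mass afterward. A tryptic digest would locate the modification if you need to know whether it affects your site.

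Flash-freeze whatever remains in single-use aliquots at −80 °C, ideally in degassed buffer with 0.1–1 mM EDTA to limit metal-catalyzed oxidation.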